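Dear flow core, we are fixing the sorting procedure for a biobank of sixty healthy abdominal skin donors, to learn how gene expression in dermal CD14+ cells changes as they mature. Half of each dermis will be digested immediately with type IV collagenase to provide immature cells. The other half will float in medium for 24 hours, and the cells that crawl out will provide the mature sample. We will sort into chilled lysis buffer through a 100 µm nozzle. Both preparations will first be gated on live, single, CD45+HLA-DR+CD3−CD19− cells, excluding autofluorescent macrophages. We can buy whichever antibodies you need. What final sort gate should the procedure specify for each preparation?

We want these two tubes to hold the same kind of cell at two stages, so let's follow each from the skin to the sorter. The digest releases cells whether or not they can move, while the floating dermis gives us only those that leave. That matters because non-autofluorescent CD14+ cells are a mixture of CD1c-negative, macrophage-like cells and CD1c+CD11c+ cells closer to dendritic cells. We would expect the latter to emigrate more readily, though findings on this vary from lab to lab. With CD14 alone, we could be comparing a macrophage-rich digest with a dendritic-rich migrant sample and calling the difference maturation. Sixty paired donors would only make that error more significant.

Does the upstream gate rescue us? It removes the strongly autofluorescent resident macrophages, but dim monocyte-derived macrophages pass through. We therefore need CD1c and CD11c in both preparations, since refining only one would preserve the mismatch. Both tubes could also pick up conventional CD1c+ dendritic cells, so we should require clear CD14 positivity.

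Could handling erase those markers? Type IV collagenase is relatively gentle on them, so we have little reason to change the enzyme. Culture can shift CD14 and CD1c intensity, which argues for setting boundaries within each preparation. Some cells may cross those boundaries overnight, so matching phenotype cannot prove shared ancestry.

Digestion and culture will each leave their own transcriptional imprint, but no gate can remove that. The 100 µm nozzle suits these cells, and chilled lysis buffer limits further change after sorting.

After your upstream gates, specify CD14+CD1c+CD11c+ for both preparations, and describe the results as applying to that subset. Set boundaries with fluorescence-minus-one controls for each preparation, keeping only clearly CD14-positive cells. We are fairly confident this reduces the risk of mistaking selective migration for maturation, though less sure that it captures exactly the same lineage.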